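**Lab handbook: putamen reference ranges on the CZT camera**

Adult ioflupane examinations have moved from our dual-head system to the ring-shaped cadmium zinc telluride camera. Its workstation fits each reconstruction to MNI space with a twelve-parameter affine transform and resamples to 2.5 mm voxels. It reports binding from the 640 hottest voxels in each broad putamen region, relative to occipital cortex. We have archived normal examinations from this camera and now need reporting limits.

These readings arise after every head has been stretched to one size. Since striata grow only as about intracranial volume^0.4, those from small heads emerge too large, and 640 voxels sample only their peak. Their binding reads falsely high.

1. Export the native-to-template matrix in millimeters and take the absolute determinant of its 3 × 3 block, DET. This measures the volume enlargement.
2. Confirm that DET lies roughly between 0.9 and 2.0 and is greatest for small heads, because a reversed matrix would worsen the bias.
3. **Replace 640 with round(640 × DET^0.6).** This essential step keeps the sampled share of the striatum about constant. The regions must hold comfortably more voxels than this.
4. Compute (hottest-voxel mean / occipital uptake) − 1. Report the lower side, since loss is often asymmetric.
5. Build limits from recalculated normals, because values drop by about a tenth.
6. Check that their correlation with DET has weakened. The geometry should carry over, but support comes from one camera and a whole-brain reference.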